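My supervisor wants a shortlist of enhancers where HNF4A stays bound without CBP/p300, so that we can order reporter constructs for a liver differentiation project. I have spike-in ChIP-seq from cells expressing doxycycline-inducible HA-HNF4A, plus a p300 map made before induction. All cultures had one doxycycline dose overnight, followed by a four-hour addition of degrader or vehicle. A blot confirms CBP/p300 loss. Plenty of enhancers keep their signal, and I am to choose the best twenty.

The shortlist is only useful if retained signal means retained binding per molecule, and nobody has measured HA-HNF4A. A few hours of CBP/p300 degradation can push up an inducible transgene. With 1.5 times the protein, an unsaturated enhancer that lost a third of its binding would look perfectly stable, and I would rank it first. Spike-in scaling leaves that error intact. Dividing by abundance will not repair it, since sites may be saturated or cooperative.

The expression effect is known from just one line, and the masking is an inference, so I will test our cells before ordering anything.

1. I will quantify nuclear HA-HNF4A by immunoblot in both arms, following the original timing.
2. If levels match, I will rank the existing data.
3. If they differ, I will run a doxycycline series with degrader present and pick the dose that reproduces the vehicle protein level.
4. I will repeat ChIP at those doses, confirming abundance and depletion in the same harvest.

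I will then choose enhancers that were p300-rich beforehand and retain signal at matched protein.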